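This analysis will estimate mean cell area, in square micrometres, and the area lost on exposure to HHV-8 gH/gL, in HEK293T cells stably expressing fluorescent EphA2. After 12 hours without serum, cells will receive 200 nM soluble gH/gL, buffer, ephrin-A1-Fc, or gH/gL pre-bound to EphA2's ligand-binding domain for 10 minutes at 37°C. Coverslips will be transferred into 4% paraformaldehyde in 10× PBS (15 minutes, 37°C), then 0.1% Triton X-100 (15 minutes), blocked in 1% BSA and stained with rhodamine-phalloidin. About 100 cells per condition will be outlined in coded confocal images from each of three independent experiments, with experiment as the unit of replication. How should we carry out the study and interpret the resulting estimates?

The outlines will represent living cell areas only if fixation preserves cell shape. Paraformaldehyde in ordinary PBS changes an adherent cell's footprint only modestly, and that effect would be largely shared across conditions. However, the fixative specified here is in 10× PBS, which is roughly 3,000 mOsm/L, or ten times physiological strength. Water leaves cells within seconds, whereas cross-linking takes minutes, so cells would shrivel before being fixed. Weakly adherent HEK293T cells are also liable to retract or detach.

Absolute areas would therefore probably be too small. The buffer control cannot be relied on to cancel the error, because well-spread cells and cells already contracting through EphA2 need not lose the same area or detach equally. The gH/gL effect could be masked or distorted, and neither coding nor replication would correct that.

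With suitable fixation, we will calculate each experiment's condition means and report buffer minus gH/gL, in square micrometres and as a percentage, with a confidence interval from the three paired differences. Contraction with ephrin-A1-Fc will confirm responsiveness, and a reduced effect after pre-binding will support dependence on gH/gL's EphA2-binding site.

We should therefore change the fixative to 4% paraformaldehyde in 1× PBS before starting, checking whether “10×” was meant to describe the stock. Any coverslips actually fixed in 10× PBS should be repeated, since they cannot provide reliable estimates of either cell area or area lost.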